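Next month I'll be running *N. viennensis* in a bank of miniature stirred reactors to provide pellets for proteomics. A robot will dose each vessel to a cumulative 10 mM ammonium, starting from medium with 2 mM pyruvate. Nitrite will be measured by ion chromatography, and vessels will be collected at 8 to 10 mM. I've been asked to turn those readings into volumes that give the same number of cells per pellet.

I must count the cells in each vessel before choosing its volume. With this feeding, multiplication stops at about 6 mM nitrite while ammonia oxidation goes on. Vessels reading 8 and 10 mM could both hold about 2 × 10⁸ cells/mL, and precise chromatography would overestimate both.

I'll also have the robot deliver pyruvate to a total of 5 mM, one mole for every two of ammonium. That's a usable proportion, with no guarantee that it removes the plateau. For each pellet, I'll collect the target cell number divided by that vessel's counted density.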